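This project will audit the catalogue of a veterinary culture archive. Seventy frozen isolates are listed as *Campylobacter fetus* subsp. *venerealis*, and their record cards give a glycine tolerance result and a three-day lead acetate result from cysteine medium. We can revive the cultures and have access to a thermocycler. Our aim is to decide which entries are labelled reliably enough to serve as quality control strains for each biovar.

Roughly one intermedius isolate in five has not blackened its strip by the third day. A negative on a record card therefore cannot establish biovar venerealis, and we will treat those entries as unresolved.

**Eligibility.** Isolates must be PCR-positive for both nahE and ISCfe1, since subspecies *fetus* usually makes H₂S and *C. hyointestinalis* can carry ISCfe1. We will use ISC2 primers, which are predicted to detect isolates that the 2007 primers miss. Recorded glycine results can be wrong and will only be compared with PCR.

**Measurement.** Cultures will spend five days in cysteine medium with lead acetate strips, in a sealed microaerobic container at 37 °C. Each run will include known strains of both biovars and an uninoculated tube to reveal contamination that could imitate late blackening.

**Classification.** We will score strips at 72 hours and on day five, by which time most slow producers are detectable. Blackening on either occasion will count as intermedius. Early negatives will remain pending regardless of growth.

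**Confirmation.** Every persistent negative will undergo L-cysteine transporter PCR, with 714 bp scored as intermedius and 310 bp as venerealis. An intermedius PCR result will override a white strip, although both will be recorded. Sequencing can then show whether the transporter is complete, which does not guarantee detectable H₂S.

**Error estimate.** Evidence for the later reading is sparse, especially for true venerealis, and does not extend to other media or longer incubation. We will therefore also run PCR on the positives, to estimate the intermedius proportion p and the miss rate m at each reading. Assuming no false positives, pm/(pm + 1 − p) gives the chance that a negative is intermedius.

**Catalogue entries.** Each will state the method and incubation time. Five-day negatives lacking a PCR result will be listed as presumptive venerealis and will not serve as controls.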